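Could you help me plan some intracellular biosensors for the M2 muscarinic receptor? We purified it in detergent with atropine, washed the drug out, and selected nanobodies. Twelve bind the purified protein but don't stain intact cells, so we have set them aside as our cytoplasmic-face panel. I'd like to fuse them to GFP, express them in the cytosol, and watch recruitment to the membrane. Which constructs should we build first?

Assigning nonstaining clones to the cytoplasmic face is customary, but it also sweeps in extracellular binders that need a bound drug. Those would fail as cytosolic sensors.

Before cloning, restain intact cells with all twelve at 250 nM, comparing vehicle, atropine itself, an agonist, and two dissimilar antagonists. Keep each ligand saturating, typically at 5 µM or more for weak ones, from preincubation through acquisition. Any clone that now stains receptor-specifically binds outside. Test the remainder on permeabilized cells, and build your fusions from those that are positive only there.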